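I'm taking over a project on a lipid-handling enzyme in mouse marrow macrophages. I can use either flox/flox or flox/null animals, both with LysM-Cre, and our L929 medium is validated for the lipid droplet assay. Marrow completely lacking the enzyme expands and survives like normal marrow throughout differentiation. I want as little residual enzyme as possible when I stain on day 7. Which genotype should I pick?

The first thing to settle is whether losing the gene harms growth or survival. When it does, cells that escape deletion can take over a culture, and the genotype that looks most efficient may disappoint.

Caspase-8 is the case I have in mind. Flox/null marrow in L929 medium has failed for that gene, perhaps through early progenitor loss, though nobody has pinned down the cause. Flox/flox marrow in 100 ng/mL M-CSF can work without the RIPK inhibition that obscures some cytokine responses. Labs disagree, so for that gene I would pilot yield, deletion and death.

My enzyme is dispensable for expansion and survival. An undeleted cell gains nothing over its neighbors, and there is no death to rescue. That leaves the ordinary argument, which is that one excision is easier to complete than two, so a null partner usually improves deletion.

I'll include Cre-negative flox/null littermates as controls and run the routine PCR and immunoblot on day 7. I'm choosing flox/null and keeping our L929 medium.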